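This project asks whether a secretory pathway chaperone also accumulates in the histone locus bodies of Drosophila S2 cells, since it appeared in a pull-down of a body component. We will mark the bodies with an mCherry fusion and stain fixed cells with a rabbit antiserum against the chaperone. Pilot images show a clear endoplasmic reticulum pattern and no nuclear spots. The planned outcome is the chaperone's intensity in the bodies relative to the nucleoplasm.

The first staining run will include bodies that we can independently see contain the chaperone. Without them, a blank body could mean either absent protein or undetectable protein. Reticulum staining cannot separate these possibilities, and labelling another body component would address penetration while leaving epitope masking untested.

We will build a GFP fusion without the signal peptide, so that it can reach the nucleus, and preserve the region the antiserum recognises. Cells carrying it, alone or with the marker, will receive exactly the experimental staining, including a far-red secondary. Labelling of cytosolic fusion will confirm recognition. Weak expressers will be included, and endogenous samples will have their own exposure.

For both GFP and far-red, enrichment will be (body − background) / (adjacent nucleoplasm − background).

If both ratios rise together above one, flat endogenous staining will be reported as no detectable enrichment. If GFP rises alone, the assay is blind and the question stays open. If GFP never enters, the antiserum remains unvalidated there. This failure is sparsely documented, and its frequency in fly cells is unknown.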